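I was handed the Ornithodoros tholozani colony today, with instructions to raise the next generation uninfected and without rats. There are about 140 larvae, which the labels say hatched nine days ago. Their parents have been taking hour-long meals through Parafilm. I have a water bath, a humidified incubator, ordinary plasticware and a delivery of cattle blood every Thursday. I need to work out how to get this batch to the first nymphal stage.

My first thought is to copy the adults' routine, since natural meals last an hour at most. But the larvae seem too tiny to attach and feed through film, and I could stall the whole generation that way. The change that matters is to put them into the blood itself and leave them overnight. It sounds like a way to drown them, yet I should expect to lose only around one in ten.

They are too young today. I will keep them dark at 25°C and 80% relative humidity for at least five more days, to reach the window of 14–32 days after hatching. Meanwhile, I must confirm that our blood is heparinized and PCR-negative for Borrelia, and that it will be no older than a week when used.

On the evening of the feed, I will pipette 100 µL into each 1.5 mL conical microcentrifuge tube, add five larvae, and stand the tubes in the bath at 35°C. In the morning I will draw off the blood, give three washes of phosphate-buffered saline, and dry the larvae on tissue. Every swollen one gets a separate tube, with two holes in the lid covered from inside by breathable tape, and goes back into the incubator to moult. Any that remain flat get another chance seven days later.

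How long should the night be? That has not been settled, so I will begin with three tubes and write down the hours. I will count engorged and dead larvae against everything I put in, and moults against the engorged only. Once I see nymphs, I can scale up, keeping an eye on the age of the remaining larvae. I will resist crowding the tubes or cutting the time, as neither shortcut is validated.

The nymphs can then move to Parafilm coated with dog hair lipids, pricked with a 23-gauge needle for their first meal.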